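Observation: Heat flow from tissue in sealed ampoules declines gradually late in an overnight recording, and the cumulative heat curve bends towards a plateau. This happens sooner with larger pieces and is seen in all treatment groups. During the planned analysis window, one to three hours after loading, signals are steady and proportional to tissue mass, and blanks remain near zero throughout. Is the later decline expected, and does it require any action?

Yes, the decline is expected, and it requires no action for the planned analysis. Steady, mass-proportional signals with blanks near zero support using the one to three hour window as it stands.

The likeliest cause is oxygen depletion in the sealed ampoule, which explains why larger pieces fade sooner regardless of treatment. Medium acidification and gradual tissue deterioration may also contribute. Cumulative heat is the integral of heat flow, so it flattens as the rate falls. Avoid comparing overnight totals, since these may reflect the oxygen available more than the treatment.

If a future experiment needs a longer steady period, use smaller pieces or leave more headspace. Each millilitre of air holds enough oxygen for roughly 4 J of aerobic heat, although the signal will fall before all of it is used.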